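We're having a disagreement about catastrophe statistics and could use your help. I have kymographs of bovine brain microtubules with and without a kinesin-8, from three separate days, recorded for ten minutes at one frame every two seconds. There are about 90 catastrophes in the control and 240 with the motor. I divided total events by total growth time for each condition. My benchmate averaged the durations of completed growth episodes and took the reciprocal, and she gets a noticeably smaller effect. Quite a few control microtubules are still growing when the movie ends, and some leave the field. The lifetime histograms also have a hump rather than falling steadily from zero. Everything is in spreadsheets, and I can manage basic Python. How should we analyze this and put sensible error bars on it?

Your estimator is the right one for average catastrophe frequency, provided the growth time includes unfinished episodes. Your benchmate's drops these, which inflates the control frequency most and shrinks the effect.

1. Make one row per episode, with day, condition, duration and whether catastrophe was seen. Episodes that outlast the movie or leave the field are right-censored, contributing time but no event.
2. Report events divided by total growth time. The approximate relative standard error is 1/√N, or 11% for control and 6.5% with motor. For a 95% interval on the fold change, multiply and divide it by 1.27. This covers counting error only.
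3. Plot Kaplan-Meier curves using KaplanMeierFitter in Python's lifelines package. Omit episodes already growing in the first frame, since their ages are unknown.
4. The hump suggests that catastrophe risk rises with age, as is usual for microtubules, so also report median lifetimes. Fit a gamma distribution using scipy.stats.CensoredData to compare shapes. Missed short events can also produce a hump, so use the same detection threshold throughout and don't read the shape as a literal number of steps.
5. For your main error bar, calculate each day's motor-to-control ratio, take the mean of the logs ± 4.3 standard errors and exponentiate. Show all three points, because this 95% interval includes day-to-day variation and may be wide.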